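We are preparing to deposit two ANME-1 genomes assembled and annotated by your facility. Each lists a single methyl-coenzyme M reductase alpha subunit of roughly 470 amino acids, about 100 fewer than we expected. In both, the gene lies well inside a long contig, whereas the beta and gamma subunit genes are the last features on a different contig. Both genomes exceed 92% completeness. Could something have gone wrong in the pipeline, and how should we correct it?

The short gene is probably real, but we may have missed another copy. Some ANME-1 appear to carry both a full mcrBGA operon and a separate, truncated mcrA of unknown function. Assembly can break inside the operon copy, leaving an unannotated fragment.

Check the short gene for flanking XerC/XerD-type integrases, which are typical of that extra copy. Then search each whole assembly with full-length ANME-1 McrA using tblastn, especially from mcrG to the contig end (use blastn for tiny remnants). Align any fragment and the short gene to the reference. Shared positions with different neighbors indicate two loci: annotate a truncated mcrA plus a partial one in a probable operon. If too little sequence follows mcrG, leave copy number unresolved.

A late start call, frameshift or misassembly is also possible. If the missing portion adjoins the gene in frame, correct the start. If it changes frame, correct only what the reads support. If reads are clipped beside mcrA, reassemble locally.

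Please hold the deposit meanwhile, since completeness scores cannot detect this. Confirm that both contigs have similar coverage and ANME-1 affiliation, and settle any doubtful junction by spanning reads or PCR and Sanger sequencing.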